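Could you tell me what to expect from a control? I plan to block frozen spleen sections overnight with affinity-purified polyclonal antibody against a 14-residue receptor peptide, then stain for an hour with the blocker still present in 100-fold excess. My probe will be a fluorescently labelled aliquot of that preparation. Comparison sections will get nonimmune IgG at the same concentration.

With any blocking experiment, I first ask whether the probe can reach somewhere the blocker cannot. A peptide that long has room for two epitopes, and a polyclonal response may concentrate on one. An independently obtained probe, such as an aptamer, can then bind the other and be wrongly judged off-target.

That requires two different sets of specificities, though, and your probe and blocker come from one tube. Any stretch neglected by the unlabelled antibodies is also neglected by the labelled ones, and each labelled antibody faces a hundredfold excess of its own kind.

Expect the specific signal to drop close to background, while the nonimmune IgG sections stay bright. Go ahead with the control as written, and treat staining that is equally strong in both as nonspecific background.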